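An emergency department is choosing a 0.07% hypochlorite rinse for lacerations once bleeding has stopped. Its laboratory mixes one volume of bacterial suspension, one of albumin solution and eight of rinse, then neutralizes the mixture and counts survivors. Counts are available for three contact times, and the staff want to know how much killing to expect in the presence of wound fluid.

Put peptides into the test by suspending the bacteria in broth with 15 g/L casein peptone and 5 g/L soy peptone. Survivor counts reflect whatever chlorine the load leaves, and exudate's protein fragments probably remove it faster than albumin does. Hence sparse albumin exaggerates killing, whereas albumin with erythrocytes can suppress it excessively. Since each stock is diluted tenfold, this broth and 3 g/L albumin yield 2 g/L peptone and 0.3 g/L albumin, resembling equally diluted acute exudate. Support is limited, so confirm against real exudate at a contact time that leaves survivors.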